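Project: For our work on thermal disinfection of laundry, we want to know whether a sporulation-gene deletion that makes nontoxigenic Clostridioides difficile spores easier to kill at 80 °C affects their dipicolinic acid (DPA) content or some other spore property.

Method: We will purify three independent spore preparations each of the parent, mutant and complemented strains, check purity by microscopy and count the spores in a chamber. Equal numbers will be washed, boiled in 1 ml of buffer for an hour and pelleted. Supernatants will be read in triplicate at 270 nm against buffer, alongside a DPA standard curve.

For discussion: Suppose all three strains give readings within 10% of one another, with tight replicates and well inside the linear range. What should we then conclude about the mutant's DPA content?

Absorbance at 270 nm adds up everything in the supernatant that absorbs there. DPA does, but so do nucleotides, RNA fragments and the aromatic residues of proteins, and an hour of boiling can release all of these. Our buffer blank removes none of that contribution. The standard curve shows that pure DPA reads linearly, without telling us how much of a spore extract's reading is DPA.

Several other worries are already covered. Chamber counts mean we compare equal numbers of spores regardless of how well they germinate. Microscopy and washing should exclude most vegetative cells and medium, though they cannot remove absorbing material that belongs to the spores themselves. Incomplete release seems unlikely after an hour at boiling, and readings well inside the linear range rule out saturation making the strains look alike.

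In favor of the simple reading, DPA is very abundant in normal spores, so we would expect it to supply much of the parent's signal. But we have not measured that share in our preparations, and a large background common to all three strains would shrink any real difference. Nor can we assume the background is equal. A spore that dies more easily at 80 °C may have a defective coat, cortex or inner membrane, and could shed more protein and nucleic acid on boiling, making up for missing DPA. A close match by compensation would take some coincidence, but a moderate deficit could be blurred to within 10% fairly easily. Tight replicates would not expose this, and the complemented strain would match the parent either way.

We should therefore conclude only that the strains release similar amounts of material absorbing at 270 nm. Normal DPA content is plausible, but we would not be sure enough to drop it as the explanation, particularly as low DPA leaves the core wetter and more vulnerable to heat. We should read the same supernatants by terbium fluorescence, which is far more selective for DPA, spiking a portion of each with known DPA to check for interference from phosphate or other extract components. If the strains still match, we can turn to other spore properties.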